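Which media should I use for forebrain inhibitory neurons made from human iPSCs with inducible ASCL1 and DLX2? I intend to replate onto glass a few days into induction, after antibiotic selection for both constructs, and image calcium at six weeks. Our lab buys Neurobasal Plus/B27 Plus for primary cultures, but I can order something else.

Overgrowth by cells lacking the constructs is the common worry, and your selection should deal with it. The subtler issue is that you will pick a maintenance medium for cells only days into a conversion. Forcing a cell to become a neuron needn't fix which region it belongs to, and its medium may supply that information.

Newly induced NGN2 neurons shift posteriorly when replated straight into Plus, with retinoids the unconfirmed suspect. Whether ASCL1/DLX2 neurons do likewise needs testing. If so, you could see healthy calcium transients and wrongly attribute them to forebrain cells.

Provisionally, borrow the NGN2 timing. Complete four to six days of patterning, suited to your intended fate, before doxycycline. Replate in standard Neurobasal with retinoid-free B27, and introduce Plus a week later. In the first run, include sister wells that get Plus at once and others that never get it, and compare FOXG1, HOXA1 and your interneuron markers at two weeks. Keep the delay if immediate exposure raises HOXA1 or weakens the forebrain markers.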